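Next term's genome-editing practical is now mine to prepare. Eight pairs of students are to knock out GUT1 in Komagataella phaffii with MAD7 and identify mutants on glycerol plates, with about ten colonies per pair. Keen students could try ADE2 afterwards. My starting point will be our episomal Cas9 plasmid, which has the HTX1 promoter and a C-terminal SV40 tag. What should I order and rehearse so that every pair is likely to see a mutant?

The tempting job is to swap the nuclease and keep the tag. But SV40 on human-codon MAD7 gives just a few GUT1 mutants per hundred transformants, so most pairs would find nothing. With the nuclear localization signal from the yeast's own Set7, the average is better than one in two. I could imagine Set7 sparing the cells an overdose of nuclear enzyme, though I could as easily suspect that SV40 gets buried or gets in the enzyme's way.

The order, then, is human-codon MAD7 ending in one Set7 signal, with SV40 gone. I'll decline any offer to optimize it for the host, since that can leave me with hardly any colonies and no mutants. Even human-codon genes span about a fourfold range, so mine needs a rehearsal.

Next come the guides. I'll take at least two, including a validated one, because some are duds. I'll use 21-nucleotide spacers within the first quarter of GUT1, all at TTTN motifs. The CTTN sites there give next to nothing.

For the rehearsal I'll electroporate 100 ng of circular plasmid and grow up about 40 transformants in rich medium. Those get stamped onto buffered minimal plates containing 1% glycerol and left for 48 hours at 28 °C. Poor growers count as disrupted. I'll sequence the demonstration strain for a frameshift, as in-frame changes turn up in around a third of genes edited by MAD7.

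If colonies or mutants are scarce, I'll run Cas9 as a control, with its SV40 left on. My first stab at a rescue would be a different coding sequence, built with each signal.

For ADE2 my money is still on Set7, but other genes often edit far less readily. Cas9 succeeds at more genes, so it will be the backup for that exercise. I'll order the Set7 construct now and fix the colony number per pair after the rehearsal.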